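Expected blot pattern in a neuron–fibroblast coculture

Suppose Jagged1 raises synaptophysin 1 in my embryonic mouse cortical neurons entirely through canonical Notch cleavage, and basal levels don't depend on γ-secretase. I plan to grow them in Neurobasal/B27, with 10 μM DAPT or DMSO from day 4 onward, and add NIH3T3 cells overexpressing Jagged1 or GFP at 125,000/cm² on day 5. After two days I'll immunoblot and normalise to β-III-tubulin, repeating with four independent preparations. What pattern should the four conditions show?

The main thing to weigh is whether abundant Jagged1 could drive enough cleavage through DAPT to preserve the response. Ligand increases the supply of substrate for γ-secretase but cannot bypass the enzyme. Your 10 μM dose is well above the usual submicromolar cellular IC50, and a day of pretreatment allows existing Notch intracellular domain to decay. Preserving most of the induction would require substantial escape or a response that saturates at very little signalling, and neither is likely. Just keep DAPT at full concentration when you add the fibroblasts and at any medium change.

The fibroblasts will also contribute plenty of protein, diluting the neuronal signal. They supply essentially no synaptophysin and little β-III-tubulin compared with neurons, so your normalisation should largely cancel that dilution.

Given your assumptions, you should see one elevated condition and three at baseline. Jagged1 with DMSO will have raised synaptophysin 1 relative to β-III-tubulin, while GFP with DMSO, GFP with DAPT and Jagged1 with DAPT will be about equal. DAPT should remove all or nearly all of the increase without eliminating the basal band, and any small residual rise would not by itself indicate cleavage-independent signalling.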